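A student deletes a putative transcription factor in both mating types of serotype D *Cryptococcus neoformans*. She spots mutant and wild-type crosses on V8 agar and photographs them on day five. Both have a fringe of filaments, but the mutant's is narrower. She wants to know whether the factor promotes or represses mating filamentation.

**1. Do her photographs show that the factor promotes filamentation?**

No. A cross lacking a repressor can filament by about 8 hours yet finish with a thinner fringe, possibly because its response starts and ends sooner.

**2. What should she measure instead?**

She needs onset and interior filamentation. She should mix partners equally, match cell counts, and dilute until cells lie apart but wild type still filaments. She then spreads each mixture by tilting a slide thinly coated with V8 agar, keeping it moist at 26°C under matched lighting. At about 8–9, 18 and 44 hours, she counts interior filaments per microcolony at 100–200× in similarly dense fields. Wild type should have barely started at the first look.

**3. How does she decide?**

Earlier onset with more interior filaments indicates a repressor, whatever the fringe shows. Later onset with fewer supports a promoting role. The reversal rests on one regulator, and other labs' results are mixed, so she should check that overexpression does the opposite and that early pheromone transcripts agree.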